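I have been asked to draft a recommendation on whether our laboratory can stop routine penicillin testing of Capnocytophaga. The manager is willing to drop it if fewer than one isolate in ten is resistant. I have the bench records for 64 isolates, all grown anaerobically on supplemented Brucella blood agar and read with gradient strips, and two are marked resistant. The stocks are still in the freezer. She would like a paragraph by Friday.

Ordinarily I would compare two in 64 with her threshold, but strips can read penicillin MICs too low in these organisms, hiding perhaps half the resistance. That size is uncertain, so I cannot just double the count. I need to thaw the 62 apparently susceptible isolates and retest them by agar dilution alongside the other two, using the same breakpoint. Checking only the resistant pair would uncover nothing missed. My recommendation will rest on the agar dilution rate. Until then, testing should continue, and I will call our figure a probable underestimate.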